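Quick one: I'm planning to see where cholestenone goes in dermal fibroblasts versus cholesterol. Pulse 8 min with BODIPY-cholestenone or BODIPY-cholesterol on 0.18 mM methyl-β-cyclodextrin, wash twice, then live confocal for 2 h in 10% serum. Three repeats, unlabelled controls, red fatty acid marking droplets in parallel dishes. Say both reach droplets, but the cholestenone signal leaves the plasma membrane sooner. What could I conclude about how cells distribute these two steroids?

The confocal follows BODIPY, a hydrophobic group with roughly half the mass of the steroid or more, and one that readily partitions into neutral lipid. Your two steroids differ only in the oxygen at C3 and the position of a double bond, so the tag is a bigger structural change than the one you are studying.

Could the dye be choosing the destination? For droplets, it easily could. Both probes arriving there is just what a shared droplet-seeking tag would produce, and neither unlabelled cells nor the red marker tests that.

The timing is more informative, because with the same tag in the same position, the difference should come from the steroid. It fits cholestenone lacking the hydroxyl that helps anchor cholesterol, although in serum the loss could be outward as well as inward.

You could conclude that the cholestenone analogue leaves the plasma membrane sooner, but not that the native steroids share a droplet destination. For that, pulse untagged cholestenone and isotope-labelled cholesterol, fractionate, and measure them, including cholesteryl esters, by LC-MS.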